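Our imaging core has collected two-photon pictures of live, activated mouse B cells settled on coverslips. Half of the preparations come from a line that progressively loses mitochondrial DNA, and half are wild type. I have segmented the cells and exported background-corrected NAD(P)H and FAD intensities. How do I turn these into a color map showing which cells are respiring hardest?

A high FAD/(NAD(P)H+FAD) value can mark either active or failing respiration. Acute blockade lowers it, but activated B cells chronically short of mitochondrial DNA can retain near-resting NAD(P)H, which raises it. Image resting and activated cells of both genotypes after 45–60 minutes with or without glucose. Then add roughly 10 µM oligomycin, follow the same fields to a plateau, and map each cell's NAD(P)H increase. High-ratio cells that barely brighten are probably impaired. Reports vary among laboratories, so check your interpretation against oxygen uptake in parallel cultures.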